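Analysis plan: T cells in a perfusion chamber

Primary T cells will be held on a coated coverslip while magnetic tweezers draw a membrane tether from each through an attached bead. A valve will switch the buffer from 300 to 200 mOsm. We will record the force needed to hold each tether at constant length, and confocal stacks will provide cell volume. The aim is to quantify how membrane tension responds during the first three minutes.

Our working prediction is an after-to-before force ratio near 1.0. Volume cannot stand in for tension, because leukocyte surface folds can apparently open with almost no extra force. By A/A₀ = (V/V₀)^(2/3), a 50% volume gain requires only about 30% more area. This expectation comes from neutrophil-like cells, and findings differ among laboratories, so we will test it directly in T cells.

The primary outcome will be each cell's log force ratio, compared with that of cells switched between two isotonic buffers. Volume will be analyzed separately at matching times. Squaring the force ratio will give the apparent tension ratio, assuming constant bending rigidity.

We define a 15% force change as meaningful and will collect enough pairs for the 95% confidence interval to exclude it if force is stable. Arp2/3 inhibition will serve as the sensitivity check, and we will inspect traces for brief peaks.

We will report increased tension only if force rises relative to the sham. Otherwise, we will report the interval and test stronger dilutions while monitoring cell integrity.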